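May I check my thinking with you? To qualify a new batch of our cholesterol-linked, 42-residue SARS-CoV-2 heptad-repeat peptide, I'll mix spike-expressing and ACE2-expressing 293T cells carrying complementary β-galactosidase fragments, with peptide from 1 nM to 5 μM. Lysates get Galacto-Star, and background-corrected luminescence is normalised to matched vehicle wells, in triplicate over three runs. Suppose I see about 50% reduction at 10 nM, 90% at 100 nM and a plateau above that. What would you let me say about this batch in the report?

The signal depends on the two cell populations fusing so that the β-galactosidase fragments can complement each other. A heptad-repeat peptide should prevent that by binding the extended spike intermediate and blocking six-helix bundle formation, and the cholesterol concentrates it at the membrane, so nanomolar activity is reasonable.

Could the light be falling because a lipidated peptide damages the cells or interferes with the reporter? For that to explain your curve, it would have to remove half the signal at 10 nM and most of it at 100 nM. Nonspecific membrane damage from this kind of conjugate would generally need micromolar concentrations, and there is no obvious reason for it to be a potent β-galactosidase inhibitor. Any toxicity near 5 μM would fall on a part of the curve that has already levelled off, so it would hardly move the midpoint.

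The shape also makes sense. Going from 50% to 90% inhibition over a tenfold concentration range is about what a simple saturating response with a Hill slope near one predicts. Your three runs will show how reproducible that midpoint is, so fit each separately and report the spread alongside the fitted plateau.

Provided the runs agree, I would be happy for you to write: “This batch potently inhibits SARS-CoV-2 spike-mediated cell–cell fusion in a 293T β-galactosidase complementation assay, with an IC50 of approximately 10 nM and approximately 90% inhibition at 100 nM.”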